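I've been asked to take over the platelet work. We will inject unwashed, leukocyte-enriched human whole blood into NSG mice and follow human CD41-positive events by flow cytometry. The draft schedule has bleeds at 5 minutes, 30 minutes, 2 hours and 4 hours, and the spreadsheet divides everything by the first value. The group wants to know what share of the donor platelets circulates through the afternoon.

Above all, I need a reference measured before anything enters the mouse. I'll spike each dose with about 20 µl of washed mouse red cells, confirmed to fluoresce, and record the ratio of human platelets to tracer. Each blood sample's ratio divided by that starting ratio gives the share circulating.

The spreadsheet can't give me this. Within five minutes, some human platelets will already be sequestered, and with this preparation they seem to come back afterward. Dividing by that low first count would probably put the next few hours above 100%, with the initial fall entirely hidden.

I'll run a pilot with closely spaced samples from 1 minute to find the low point, then use a fixed first bleed at 2–3 minutes. Doses, body weights and handling must match, particularly since washing weakens the rebound. A steady tracer alongside climbing platelets would support real return.

My report will show recovery, raw frequency and normalized frequency together. This behavior rests on little evidence, so I'll tell the group to expect a rise without promising its height.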